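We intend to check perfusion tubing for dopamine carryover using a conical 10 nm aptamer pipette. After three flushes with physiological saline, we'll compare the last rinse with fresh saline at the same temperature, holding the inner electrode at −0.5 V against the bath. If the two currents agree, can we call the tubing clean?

You would be certifying absence from a single setting of a polarity-sensitive detector. Silence is ambiguous if the substance sought produces two responses that counteract each other at that setting.

Dopamine shrinks the aptamer layer. At negative bias, the resulting denser charge increases current, while slower ion movement probably takes about as much away. A contaminated rinse could match the blank, and you would carry dopamine into your next experiment.

Make the comparison near +0.5 V, on the low-current branch, where both changes reduce the current. Confirm that branch with a full sweep, and calibrate its fractional decrease using dopamine standards, including one at the highest carryover you can tolerate. If that standard gives a clear drop at positive bias and your rinse gives none, you can report carryover below that limit.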